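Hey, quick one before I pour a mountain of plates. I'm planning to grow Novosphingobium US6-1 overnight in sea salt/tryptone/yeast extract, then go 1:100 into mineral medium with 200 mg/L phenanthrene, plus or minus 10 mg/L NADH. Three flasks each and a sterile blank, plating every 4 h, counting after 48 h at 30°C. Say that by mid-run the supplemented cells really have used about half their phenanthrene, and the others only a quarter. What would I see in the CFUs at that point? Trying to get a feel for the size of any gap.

Expect up to about twice the CFUs with NADH, roughly 0.2 to 0.3 log. New biomass should track phenanthrene consumed, which is 100 versus 50 mg/L, and the shared inoculum pulls the ratio a little below two.

Could the cells just be eating the NADH? At 10 mg/L it supplies only about 4 mg/L of carbon, against about 47 mg/L from the extra phenanthrene, so even complete use would add less than a tenth to the gap.

Think of something like 170 to 200 colonies versus 100 at the same dilution. That will look modest on a log plot, so plate duplicates or triplicates from each flask to resolve it.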